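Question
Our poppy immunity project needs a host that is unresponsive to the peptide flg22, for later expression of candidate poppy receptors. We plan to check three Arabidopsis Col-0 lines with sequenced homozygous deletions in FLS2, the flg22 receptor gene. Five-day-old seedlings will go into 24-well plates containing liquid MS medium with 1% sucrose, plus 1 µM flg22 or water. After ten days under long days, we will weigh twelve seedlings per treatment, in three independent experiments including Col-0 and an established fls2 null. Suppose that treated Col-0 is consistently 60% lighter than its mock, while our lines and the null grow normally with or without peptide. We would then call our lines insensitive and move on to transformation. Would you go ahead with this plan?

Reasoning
The call rests on normal growth in peptide meaning that the seedlings can't perceive it, and we won't have measured perception directly. So let's suppose they still can. A deletion might leave a partly functional receptor that gives a brief burst of signalling, too little to slow growth, and we might later credit that response to a poppy protein.

How plausible is that here? From what I know of Arabidopsis, FLS2 is its only flg22 receptor, and growth inhibition shows up at concentrations far below 1 µM. A weakened receptor would therefore be getting a generous dose, with ten days for any effect to accumulate. It would have to survive a sequenced homozygous deletion and still look just like the established null. That is conceivable for an unusual allele, but simple loss of function explains three matching lines much better.

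Could the assay itself be hiding a response? Degraded peptide, or sucrose masking the growth penalty, would also spare Col-0, yet Col-0 is consistently 60% lighter. Sick seedlings might have too little growth to lose, but our lines grow normally in water. A chance miss is also hard to sustain with twelve seedlings per treatment and three independent experiments, unless the remaining effect is very small.

The other possibility is that the lines are insensitive for the wrong reason. If a second mutation had broken shared signalling machinery, such as the coreceptor BAK1, a good poppy receptor could fail in this host. But the FLS2 deletions already account for the whole phenotype, nothing in their growth suggests another defect, and such an accident is unlikely to affect all three lines. Whether a poppy receptor can work with Arabidopsis partners remains open, though only the transformation can answer that.

I considered adding a rapid readout such as the oxidative burst, but it would almost certainly repeat what the genotypes and weights say. I'm confident in the plan as written. If the results come out as you describe, let's call the lines insensitive and transform them.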